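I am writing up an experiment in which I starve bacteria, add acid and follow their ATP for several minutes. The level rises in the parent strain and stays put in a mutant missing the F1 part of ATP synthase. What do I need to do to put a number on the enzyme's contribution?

Give every starved strain a glucose pulse alongside acid and mock treatments, and include an FO deletion. Your F1 mutant may have lost substrate-level ATP production as well, in which case its silence cannot identify the source. Adding 5 mM glucose tests that ability.

Only a mutant that responds to glucose like the parent qualifies as background. Subtract its mock-corrected acid rise, per biomass, from the parent's for a provisional number. A qualifying FO deletion may still rise, and that portion remains unexplained. Until a mutant qualifies, write only "consistent with synthase activity, with metabolic impairment not excluded."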